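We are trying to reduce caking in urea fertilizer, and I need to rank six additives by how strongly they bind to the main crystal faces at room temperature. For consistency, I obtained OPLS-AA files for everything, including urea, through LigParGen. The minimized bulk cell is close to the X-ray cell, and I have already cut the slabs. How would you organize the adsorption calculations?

Your ranking depends on having crystal faces to bind to, and this urea model is unlikely to keep them. LigParGen computes charges molecule by molecule, so it does not inherit the behavior of tabulated OPLS-AA. Its urea tends to collapse into a dense, disordered solid within nanoseconds. Overly strong charges are the probable cause, although their effect has not been isolated. Minimization only finds a nearby energy minimum, and restraining the slabs would hide the trouble.

Hold the additives back for now. Compare your urea charges with the tabulated ones, then simulate a bulk block, five cells per side, with each model. Allow 10 ns or more at 300 K and ambient pressure, letting the axes adjust separately. If molecules lose their alignment and then neither move nor turn, reject that model, even if its cohesive energy matches the sublimation enthalpy.

Rebuild the slabs with a model that holds the observed packing. Tabulated OPLS-AA and GAFF-D3 are good candidates. Since caking involves moisture, also check density and diffusion in concentrated solution before calculating adsorption.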